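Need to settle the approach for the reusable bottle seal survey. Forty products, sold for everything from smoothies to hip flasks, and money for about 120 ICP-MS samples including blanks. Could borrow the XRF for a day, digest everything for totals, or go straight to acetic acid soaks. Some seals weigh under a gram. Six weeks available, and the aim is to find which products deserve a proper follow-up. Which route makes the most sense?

I'd go straight to soaks, but in both 3% acetic acid and 50% ethanol. Soaks rank products by what comes out, whereas totals can flag metal that stays locked in, and silicone is awkward to digest fully. Acid usually extracts more zinc, but some elastomers release far more lead or nickel into ethanol, so acid alone could wrongly clear seals used with spirits or dairy.

1. In week one, record each seal's mass, area and bottle capacity, then wash as directed. Buy enough for both liquids and repeats.
2. Soak separate whole seals in each liquid for ten days at 40 °C in capped, acid-washed polypropylene, since one day can miss slow lead release. Aim for 1 mL per cm², with a 5 to 10 mL minimum for small seals, and record the volume.
3. Spend 80 samples on one soak per product per liquid, 16 on blanks and spikes covering both, and reserve 24. Include lead, cadmium, zinc, barium, nickel, chromium, antimony and tin. Dilute ethanol extracts tenfold and use matrix-matched standards.
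4. By week four, rank on micrograms released per seal divided by bottle capacity, taking each element's higher result.
5. Use the reserve for six repeats of high or borderline results, six blanks and checks, and three successive 24-hour soaks of fresh seals from the worst four products in their worse liquid. The third soak best reflects repeated daily use. Ethanol only approximates real drinks, so include those in the follow-up.

Borrow the XRF first if it's free, since it can flag heavily loaded seals, but don't exclude anything on that basis because small, thin parts read poorly. Digestion is the better route only if your follow-up concerns limits on total content.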